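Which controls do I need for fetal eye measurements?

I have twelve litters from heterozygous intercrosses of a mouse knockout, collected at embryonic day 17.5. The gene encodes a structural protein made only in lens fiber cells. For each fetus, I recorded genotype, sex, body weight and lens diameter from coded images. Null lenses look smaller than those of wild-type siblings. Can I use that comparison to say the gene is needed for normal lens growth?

Yes, wild-type siblings are the right controls here.

They become a doubtful baseline when a gene also acts in the mother, uterus or placenta, as the hormone-inactivating enzyme Dio3 does. A carrier mother or mutant neighbors may then affect every fetus, and subtracting one sibling from another erases that common effect. Such lines need concurrent litters from wild-type parents.

Your protein, however, is structural and confined to the lens. It has no plausible way to change the pregnancy, so a separate set of matings would use more animals for little gain. Siblings also match each other closely for gestational age, which helps when an organ is growing quickly.

Fit lens diameter against genotype and sex, with litter as a random effect. Leave heterozygotes as their own group, and report the null minus wild-type difference with its confidence interval. You can then add body weight to see whether the lenses are small for the size of the fetus. If the interval supports a reduction, your conclusion is reasonable.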